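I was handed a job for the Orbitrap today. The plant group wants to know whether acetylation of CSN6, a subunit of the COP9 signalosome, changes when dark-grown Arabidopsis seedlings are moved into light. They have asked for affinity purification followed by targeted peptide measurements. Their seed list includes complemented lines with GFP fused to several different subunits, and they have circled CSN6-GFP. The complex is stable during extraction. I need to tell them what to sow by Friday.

The circled line should give me plenty of CSN6, but would it be acetylated like the native protein? A terminal tag can suppress acetylation, as C-terminal GFP appears to do on yeast Shs1. If the acetyl group is never added in the seedling, a mass spectrometer cannot find it any more than an antibody can. Complementation only tells me that the fusion supports growth.

So I want untagged CSN6, captured through a neighbor. I will ask for the lines tagged on other subunits and keep the one that recovers CSN6 best. Then I will purify the intact complex from dark and light samples, digest it, and follow peptides unique to CSN6. For each acetylated peptide, I will divide its peak area by the summed areas of several unmodified CSN6 peptides, so that yield cannot pass for regulation. Missing acetylation on the bait will count as inconclusive.

I am extrapolating from blots of a single yeast protein, and CSN6 might tolerate GFP perfectly well. Spare plates can go to CSN6-GFP to check that, and to a second partner in case the bait's tag matters. The untagged CSN6 preparation comes first.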